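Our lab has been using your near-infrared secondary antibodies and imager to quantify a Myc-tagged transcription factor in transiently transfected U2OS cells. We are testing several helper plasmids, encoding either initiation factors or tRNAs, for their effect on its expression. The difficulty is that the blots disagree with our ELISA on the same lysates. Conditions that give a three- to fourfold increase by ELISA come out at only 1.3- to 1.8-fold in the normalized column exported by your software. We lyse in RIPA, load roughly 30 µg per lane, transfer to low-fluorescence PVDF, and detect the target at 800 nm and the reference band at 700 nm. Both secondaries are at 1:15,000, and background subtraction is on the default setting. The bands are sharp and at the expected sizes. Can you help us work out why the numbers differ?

My best bet is that the helpers also raise your reference band. The normalized column divides target by reference, so a 3.5-fold increase over a 2.3-fold increase reads as 1.5. What is your reference? A co-transfected protein is particularly vulnerable. Even codon-optimized GFP can rise when you supply a scarce tRNA whose matching codon it barely uses, so test each helper on the reporter alone in your cells.

Export the 700 and 800 signals separately:

- If 700 rises with the helpers and 800 tracks the ELISA, normalize to a total protein stain, imaged before blocking.
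- If 700 is steady, the target signal may be plateauing. Run 2.5 to 30 µg of your strongest lysate and load within the linear range, since membranes can saturate before pixels do.
- If loading is linear, try local background subtraction, since residual background compresses ratios.

Should they still disagree, check that the ELISA dilutes linearly and is expressed per µg of protein.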